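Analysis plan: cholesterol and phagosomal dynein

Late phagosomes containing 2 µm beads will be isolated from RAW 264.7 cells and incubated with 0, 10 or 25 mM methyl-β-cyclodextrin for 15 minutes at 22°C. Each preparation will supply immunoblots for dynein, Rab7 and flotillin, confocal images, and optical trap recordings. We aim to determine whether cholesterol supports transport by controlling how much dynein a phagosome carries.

The blot signals come from whatever remains bound after extraction, and a motor can outlast its recruiter. We expect Rab7 and flotillin to fall by approximately half while dynein persists in a more even distribution. Either marker would then inflate normalized dynein about twofold. Because results elsewhere conflict, we will test retention directly.

**Primary outcome.** We will equalize organelle loading using OD600 and a bead standard curve. Each protein's linear-range signal will be expressed against its own untreated value at every dose. Filipin will verify cholesterol depletion.

**Distribution.** A blinded analyst will record circumferential dynein profiles for at least 20 phagosomes per condition, taking the mean as amount and the standard deviation as patchiness.

**Transport.** We will quantify motile fraction, speed and time above half-maximal load at matched stall forces. Treated motor-coated beads will control for direct inhibition.

**Interpretation.** Reduced movement will count as motor loss only if dynein per organelle declines. Attributing it to dispersal will require similar impairment with purified lipophosphoglycan, with clusters disrupted and cholesterol, Rab7 and dynein shown to be preserved.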